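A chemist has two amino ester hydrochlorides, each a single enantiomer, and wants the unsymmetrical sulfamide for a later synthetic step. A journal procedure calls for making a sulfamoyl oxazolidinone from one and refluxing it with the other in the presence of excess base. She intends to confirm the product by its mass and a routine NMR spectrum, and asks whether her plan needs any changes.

Replace the long, hot, basic step with a brief coupling of a sulfamoyl chloride made without base.

**1. Why depart from a journal procedure?**

It can deliver mixed diastereomers from pure enantiomers, probably by reversible α-deprotonation. Her mass check would miss this, and simple washing would leave both isomers together.

**2. How is the alternative run?**

She heats one salt in acetonitrile (2 M) with 3.3 equivalents of sulfuryl chloride for 24 hours between 60 °C and reflux, trapping the fumes. Evaporation, an hour in ether, filtration and concentration give the intermediate. She ices this in dichloromethane (0.14 M) with 1.1 equivalents of the other salt, then adds triethylamine, using 1.3 equivalents or up to about 2.1 if needed. After 30 minutes at room temperature come acid and brine washes and chromatography.

**3. What should she look for afterwards?**

Twinned α, β and carbonyl signals suggest a second diastereomer, potentially a major component. Supporting evidence covers few substrates, so with either route she should quantify crude and purified material by an HPLC method shown to separate the isomers.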